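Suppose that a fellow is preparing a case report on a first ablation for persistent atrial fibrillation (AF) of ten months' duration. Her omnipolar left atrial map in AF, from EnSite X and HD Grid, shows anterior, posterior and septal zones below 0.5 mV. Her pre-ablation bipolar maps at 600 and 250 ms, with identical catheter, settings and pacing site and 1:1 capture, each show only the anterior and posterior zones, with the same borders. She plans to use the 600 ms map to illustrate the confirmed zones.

**1. When does a slowly paced map leave out reproducible zones?**

It does so when a zone seen in AF has normal voltage at 600 ms but turns low during fast pacing. In patients like this one, most zones that vanish at 600 ms return at 250 ms. They are called functional, meaning rate-dependent, and someone holding only the slow map could wrongly dismiss them as artefact.

**2. Does the fellow's chosen map leave out any such zone?**

No, it does not. Her 250 ms map was recorded under matching conditions with full capture, and it shows the same two zones as her 600 ms map. The septal zone is normal at both rates. None of her three zones is therefore functional, and the slow map displays everything that pacing confirmed.

**3. What should go in her report?**

She should use the 600 ms map as planned and take her area measurements from it. She should describe the anterior and posterior zones as fixed, and list the septal zone as seen in AF but unconfirmed.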